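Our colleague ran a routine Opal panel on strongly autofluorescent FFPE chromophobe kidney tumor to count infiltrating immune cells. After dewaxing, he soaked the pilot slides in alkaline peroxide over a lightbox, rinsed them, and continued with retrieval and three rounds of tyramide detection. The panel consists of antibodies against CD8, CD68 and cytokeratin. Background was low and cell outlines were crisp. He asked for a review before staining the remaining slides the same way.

All three targets are proteins detected by antibodies, so his early bleach can stay where it is.

Timing becomes a concern when the same tissue and dyes are used for RNAscope. There, alkaline peroxide before hybridization impairs staining, presumably by degrading the RNA that the probes need. On limited, qualitative evidence, the bleach in that assay belongs after AMP3 and before the first HRP reagent. His panel has no hybridization step, and the condition of the RNA has no bearing on his counts. Bleaching at the start reduces background before any antibody, enzyme or dye can be harmed.

He should proceed as usual.

1. Dewax and rehydrate the remaining sections.
2. Bleach in fresh solution, with the same concentrations, light and duration as in the pilot, so that the slides remain comparable.
3. Rinse thoroughly and check that the sections are still attached.
4. Carry out antigen retrieval and the normal blocking steps.
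5. Apply the first primary antibody, the HRP secondary reagent and the assigned Opal dye, washing between them.
6. Strip the antibodies with the established heat treatment, then block and repeat for the other two markers.
7. Counterstain, mount and image with consistent settings.

The ordinary controls for an antibody panel still apply. Tonsil provides a positive tissue for all three markers, and a section without primary antibodies reveals nonspecific detection. A bleached, unstained section shows how much autofluorescence remains, while single-stained slides show any spillover between channels. Peroxide can affect some epitopes, so each antibody should be compared on bleached and unbleached neighboring sections if that was not done when the panel was established.

The review recommends no change to his order of work, and he can go ahead with the batch.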